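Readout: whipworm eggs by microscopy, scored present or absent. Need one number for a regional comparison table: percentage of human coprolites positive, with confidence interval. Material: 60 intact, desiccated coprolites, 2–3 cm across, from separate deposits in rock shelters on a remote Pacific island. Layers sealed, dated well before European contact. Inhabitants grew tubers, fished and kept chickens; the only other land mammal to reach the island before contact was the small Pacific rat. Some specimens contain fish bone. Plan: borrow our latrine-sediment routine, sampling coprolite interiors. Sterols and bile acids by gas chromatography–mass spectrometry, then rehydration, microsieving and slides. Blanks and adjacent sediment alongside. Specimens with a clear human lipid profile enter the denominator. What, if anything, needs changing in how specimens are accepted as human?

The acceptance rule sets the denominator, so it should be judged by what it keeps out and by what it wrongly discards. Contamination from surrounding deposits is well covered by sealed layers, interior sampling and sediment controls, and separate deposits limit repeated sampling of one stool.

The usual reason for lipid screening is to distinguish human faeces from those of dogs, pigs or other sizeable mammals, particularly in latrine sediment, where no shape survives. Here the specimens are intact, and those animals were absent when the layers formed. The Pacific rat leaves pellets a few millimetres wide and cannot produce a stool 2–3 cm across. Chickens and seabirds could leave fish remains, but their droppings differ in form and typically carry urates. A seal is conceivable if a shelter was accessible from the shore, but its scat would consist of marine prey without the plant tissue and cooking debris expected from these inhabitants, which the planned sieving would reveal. The chemistry gives an independent check on those judgements, since neither birds nor seals should yield the human combination of sterols and bile acids. No other animal on this island could plausibly match both the size and the profile, so the specimens admitted can be trusted.

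That leaves whether the rule would discard enough human stools to spoil the estimate. Decay or poor conversion of cholesterol to coprostanol could make an occasional profile unclear. However, desiccation preserves these compounds well, interiors are the best protected material, and bile acids help resolve ambiguous sterols. Even losing six of the 60 would widen the interval by less than one percentage point on either side. Appreciable bias would require many failures concentrated among either the egg-positive or the egg-negative specimens, and the stated conditions give no reason to expect that. The screen therefore costs little precision and provides a consistent, reportable criterion for the denominator.

I would keep the acceptance rule as it stands. Analyse the interiors with blanks and adjacent sediment alongside, count specimens with a clear human lipid profile as human, and give the table the percentage containing whipworm eggs with its 95% binomial confidence interval.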